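A hasty reader, seeing cultured rat fat ignore angiotensin II, would call the hormone inactive. But fat collected at lights-on can be unresponsive when fat collected six hours later responds, probably because a signalling protein fluctuates in the animal.

Haemophilus bacteria mislead in another way. Sensitive strains from a low-heme starter grow normally at first in depleted medium, yet can already give erratic RNA, probably as reserves dwindle. Both assays inherit something from an earlier stage.

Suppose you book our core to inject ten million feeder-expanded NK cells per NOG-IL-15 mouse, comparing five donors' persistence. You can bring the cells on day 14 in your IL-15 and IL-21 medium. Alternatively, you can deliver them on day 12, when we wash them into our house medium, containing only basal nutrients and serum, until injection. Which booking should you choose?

The bookings end in identical injections but give the cells different pasts, and a new environment does not immediately undo an old one. Your flask corresponds to the rat or the starter, and your donors differ as the bacterial strains do. Cells straight from cytokines can cause weight loss within two days, probably through lingering activation. Losing the worst-affected groups would bias your comparison.

We recommend day 12. Although the bacteria need a richer preparation, NK cells can benefit from a leaner one: two to four days without any cytokines can prevent the reaction and leave engraftment intact. Supply surplus cells, and book the same rest for every donor. We start this strain at 0.9 Gy, four days before injection, because 1.5 Gy is poorly tolerated. Experience varies between laboratories, so first run each donor beside irradiation-only controls, with daily weights.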